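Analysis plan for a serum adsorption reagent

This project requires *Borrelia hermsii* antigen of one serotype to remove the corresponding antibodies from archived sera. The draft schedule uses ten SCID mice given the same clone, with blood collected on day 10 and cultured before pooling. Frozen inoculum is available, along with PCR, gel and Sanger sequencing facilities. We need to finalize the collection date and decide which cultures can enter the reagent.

Clonal *B. hermsii* switches serotype spontaneously even in hosts without antibodies, so most day-10 SCID cultures should be expected to be detectably mixed. Multiplying the switching rate by the number of generations predicts a few percent of variants at most, but that calculation is an unreliable guide to purity. Our main change is therefore to collect earlier.

1. We will type the inoculum and retain its DNA for every comparison.

2. We will type serial samples in a pilot, starting around day 3, and adopt the earliest date that supplies enough acceptable antigen. Culture outgrowth will be kept short. The pilot is necessary because the evidence is narrow, and the finding of undetectable switching at day 3 comes from immunocompetent mice.

3. We will amplify the vmp expression locus separately from every culture and run cut and uncut products alongside the inoculum. Once partial digestion is excluded, additional bands or fragments totaling more than the amplicon length will flag a probable mixture.

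4. We will examine chromatograms for superimposed peaks, since the founder persists in mixtures and may still be the best sequence match. Ambiguous products will be cloned or deep sequenced. The chance of finding a variant at fraction f among n clones is 1 − (1 − f)^n, so about 60 clones give a 95 percent chance of detecting a 5 percent variant.

5. We will set the purity requirement before typing, pool only cultures that meet it and verify the protein by immunoblot. The effect of mixtures on serology is uncertain, but variant proteins could remove antibodies that we intend to keep.

6. If too few cultures qualify, we will advance the harvest or reclone by limiting dilution and type again. Recombinant Vmp is the fallback for strict specificity. Expansion entirely in medium would still require typing, because switching occurs there too.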